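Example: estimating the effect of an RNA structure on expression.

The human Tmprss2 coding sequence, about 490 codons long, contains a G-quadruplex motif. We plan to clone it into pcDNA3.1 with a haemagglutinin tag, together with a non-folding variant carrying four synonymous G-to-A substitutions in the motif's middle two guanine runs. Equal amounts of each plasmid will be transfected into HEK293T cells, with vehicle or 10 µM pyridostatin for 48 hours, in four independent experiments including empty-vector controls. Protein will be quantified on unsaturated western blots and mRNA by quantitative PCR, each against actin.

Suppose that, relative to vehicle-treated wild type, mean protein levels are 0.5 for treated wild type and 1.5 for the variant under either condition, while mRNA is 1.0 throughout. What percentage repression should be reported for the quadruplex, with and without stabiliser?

The non-folding variant represents expression without the quadruplex, so its value of 1.5 is the appropriate denominator. Since mRNA is constant, the protein differences reflect output per transcript. The synonymous changes preserve the protein sequence, so tag detection and protein stability should also be comparable.

One question is whether the new codons raise output independently of folding. To explain the untreated difference, four codons out of about 490, under 1% of the sequence, would have to increase production by half. Even halving their decoding times would shorten total elongation by only roughly 0.4%, and initiation usually limits output anyway. A large effect would require something exceptional, such as removing a severe stall. Moreover, changing G to A generally produces codons that are no better favoured in human cells, and the unchanged mRNA gives no sign of codon-dependent stabilisation. Codon choice is therefore an unlikely explanation.

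Pyridostatin could also depress translation generally at 10 µM over 48 hours. However, the variant stays at 1.5 under treatment while wild type halves. Any general effect relative to actin is thus negligible, and the drug response depends on the intact motif.

The repression to report is 1 − 1.0/1.5, or about 33%, without stabiliser, and 1 − 0.5/1.5, or about 67%, with it. Pyridostatin itself lowers wild-type protein by 50%, which is a separate comparison. These figures are reasonably attributed to translational repression by the quadruplex in this construct.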